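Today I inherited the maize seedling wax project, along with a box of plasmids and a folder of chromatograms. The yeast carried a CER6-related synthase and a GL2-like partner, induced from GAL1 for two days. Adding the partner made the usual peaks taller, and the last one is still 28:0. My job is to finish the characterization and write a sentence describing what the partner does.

I can't write "affects quantity only" yet, since that endpoint could belong to the induction conditions. Maize pairs that stall there can reach 30:0 with constitutive expression. I'll switch three things at once, as their individual effects are unresolved: GPD promoters, selective glucose medium and 72 hours of growth. I'll use high-copy plasmids in a wild-type diploid at 30°C. After checking sensitivity with standards, I'll look for longer chains absent from the empty-vector and both single-gene cultures, then repeat in another diploid. Until then, my length limit stays tentative.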